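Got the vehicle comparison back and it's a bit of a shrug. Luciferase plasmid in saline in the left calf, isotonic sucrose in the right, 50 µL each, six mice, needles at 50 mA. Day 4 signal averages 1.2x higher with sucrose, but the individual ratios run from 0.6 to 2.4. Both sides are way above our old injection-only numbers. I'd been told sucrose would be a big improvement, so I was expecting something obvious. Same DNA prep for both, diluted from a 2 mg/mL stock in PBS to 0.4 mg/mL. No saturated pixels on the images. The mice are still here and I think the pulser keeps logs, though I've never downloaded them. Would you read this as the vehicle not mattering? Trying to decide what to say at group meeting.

I'd read it as no large benefit under these conditions. Six mice with ratios from 0.6 to 2.4 can't separate a modest gain from none, and that much scatter between legs is ordinary for electroporation.

How long did you wait between injecting and pulsing? At fixed current, sucrose raises the local field by raising resistance, but in mouse muscle that starts fading within a minute and can be gone by five, probably as ions move in and the fluid disperses. Injecting both legs first could have cost you much of the benefit. Your sucrose was also 20% PBS from the DNA stock, so it contained roughly 30 mM salt, narrowing the contrast further. Or both vehicles may already work well, with injection variability hiding any difference.

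Download the logs before the meeting and compare voltage or impedance between legs. Similar values suggest that sucrose barely changed the overall load, or that its effect had faded. Higher voltage with the full 50 mA means it had an electrical effect without much gain in expression. If the sucrose legs hit the voltage limit and fell short on current, the pulses weren't matched. I'd also reimage at days 7 and 14 with consistent luciferin timing, then plot the paired values and give the geometric mean ratio with its 95% confidence interval.

At the meeting, you could say, "Both vehicles gave strong expression. Sucrose averaged 1.2 times saline, with no clear advantage in six mice, though it contained 20% PBS and any delay before pulsing may have reduced its effect."

I'd stay with saline unless you need more expression. If you do, exchange the DNA into sucrose and repeat with sides randomized, since vehicle is currently confounded with leg. Arm the pulser first, pulse each leg immediately after injecting it, and record the delay.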